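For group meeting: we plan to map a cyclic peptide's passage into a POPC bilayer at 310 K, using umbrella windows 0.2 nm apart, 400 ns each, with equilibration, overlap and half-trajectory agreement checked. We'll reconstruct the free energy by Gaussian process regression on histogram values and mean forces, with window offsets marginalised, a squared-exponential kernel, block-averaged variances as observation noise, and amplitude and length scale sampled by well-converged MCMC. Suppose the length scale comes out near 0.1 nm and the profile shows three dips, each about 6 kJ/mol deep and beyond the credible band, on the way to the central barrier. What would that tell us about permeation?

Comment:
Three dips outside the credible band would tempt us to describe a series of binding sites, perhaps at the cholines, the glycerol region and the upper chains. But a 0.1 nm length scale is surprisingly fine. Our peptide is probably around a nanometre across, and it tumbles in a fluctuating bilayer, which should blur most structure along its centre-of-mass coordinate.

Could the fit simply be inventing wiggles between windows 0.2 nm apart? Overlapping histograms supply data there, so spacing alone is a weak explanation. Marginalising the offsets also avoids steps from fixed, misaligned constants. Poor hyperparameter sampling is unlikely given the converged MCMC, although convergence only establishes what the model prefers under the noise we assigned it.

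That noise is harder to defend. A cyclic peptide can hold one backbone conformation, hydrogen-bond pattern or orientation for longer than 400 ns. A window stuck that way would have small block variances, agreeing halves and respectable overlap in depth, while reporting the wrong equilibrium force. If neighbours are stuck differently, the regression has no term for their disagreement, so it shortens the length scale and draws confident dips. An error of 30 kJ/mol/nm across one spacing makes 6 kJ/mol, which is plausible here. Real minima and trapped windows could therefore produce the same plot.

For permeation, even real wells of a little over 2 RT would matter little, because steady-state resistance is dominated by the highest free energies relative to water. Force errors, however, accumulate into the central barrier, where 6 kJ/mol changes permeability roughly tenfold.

Is trapping even needed to get this plot? Fixing the noise at block variances also asserts that our kernel, binning and force estimates contribute no error. After 400 ns those variances may be tiny, so slight model mismatch could look highly significant, and the length scale would collapse to chase it. Independent reruns could reproduce such an artefact faithfully.

The dips would thus be unestablished, with overfitting a serious risk. We will keep the trajectories and change the fit, sampling a shared histogram noise and a shared force noise together with amplitude and length scale. The block estimates become a comparison, which the inferred noise may well exceed. Only features that persist in that profile and agree with WHAM will enter our account of permeation.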